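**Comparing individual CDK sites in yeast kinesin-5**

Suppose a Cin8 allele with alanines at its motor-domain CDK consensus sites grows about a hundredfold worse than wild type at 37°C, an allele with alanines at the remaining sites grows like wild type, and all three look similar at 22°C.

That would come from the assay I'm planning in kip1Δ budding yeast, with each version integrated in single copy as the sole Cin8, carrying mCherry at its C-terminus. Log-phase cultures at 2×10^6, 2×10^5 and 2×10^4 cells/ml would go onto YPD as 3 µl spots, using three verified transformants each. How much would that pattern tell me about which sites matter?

It would show that the motor-domain sites, as a group, matter for Cin8 function at 37°C, while the remaining sites are dispensable for growth in this assay. A hundredfold defect spans two dilution steps and would be convincing across three transformants. Similar growth at 22°C means the mutant motor still works under milder conditions.

Could mCherry be responsible? It might weaken Cin8 somewhat, but all three versions carry it and two grow well, so the difference still traces to the motor-domain substitutions.

Single-site alanine alleles would then identify which residues contribute. Growth alone won't tell you whether they matter through phosphorylation or through the motor's stability at high temperature.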